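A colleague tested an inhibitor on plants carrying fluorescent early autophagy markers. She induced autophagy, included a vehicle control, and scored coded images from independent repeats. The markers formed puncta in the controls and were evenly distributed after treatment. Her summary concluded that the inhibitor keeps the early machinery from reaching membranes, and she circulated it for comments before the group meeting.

The scoring is careful, but it supports only the statement that treatment prevents detectable puncta. Machinery stranded on many minute membranes could give the same pictures, so her proposed step may be too early.

The essential addition is a fractionation of identically treated tissue, alongside uninduced and vehicle samples. She should homogenize in chilled sucrose buffer without detergent, clear the debris, retain some lysate and ultracentrifuge the remainder. Lysate, supernatant and pellet should be blotted for ATG12–ATG5, ATG18, and membrane and soluble markers. Relative association is the treated pellet's target-to-membrane-marker ratio divided by the vehicle pellet's.

Separately, she should measure ATG8–PE on a urea gel about half an hour after induction, with an atg5 null to identify it.

Depleted pellets with unchanged totals would support impaired recruitment or retention. Unchanged or enriched pellets with less ATG8–PE would move the likely block past association, to lipidation or before it. Preservation of both would suggest defective assembly. Even then, she should not claim phagophore localization, since crude pellets include other membranes and possibly aggregates.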